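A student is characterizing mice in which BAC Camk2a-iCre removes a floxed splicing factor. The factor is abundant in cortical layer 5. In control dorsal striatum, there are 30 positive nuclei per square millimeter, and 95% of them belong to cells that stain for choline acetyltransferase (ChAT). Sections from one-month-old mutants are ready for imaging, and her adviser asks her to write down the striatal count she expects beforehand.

Question 1. What should she predict?

She should predict about 7 nuclei per square millimeter. Answering 30 assumes that only projection neurons recombine, but this line also hits roughly 80% of striatal cholinergic interneurons. Multiply the control count by 1 − f × r, where f is the cholinergic share of positive cells and r is the recombined share of cholinergic cells: 30 × (1 − 0.95 × 0.8) = 7.2. This presumes that the protein has cleared and other positive cells are spared. Very efficient deletion could leave fewer.

Question 2. Would so low a count mean that the interneurons had died?

Not by itself, since living cells also stop staining after deletion. She must compare ChAT cell density with that of Cre-negative littermates. Equal density supports survival, while lower density suggests cell loss or reduced ChAT expression.

Question 3. How can she verify r, given the slim evidence behind it?

She should breed in a Cre reporter and score the labeled fraction of ChAT cells. CaMKIIα staining cannot substitute, because even brief past Cre expression deletes permanently.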